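A tethering assay should reveal whether a protein complex links membranes. Yet vesicles that suit the undemanding complex HOPS can make its relative CORVET seem dead. CORVET needs much more of one signalling lipid, and the right surrounding lipids too.

Likewise, a stain that finds the protein LRRK2 in human immune cells can show nothing in normal mouse cells, probably because they contain less. Mice with extra gene copies give a signal. In both cases, borrowed conditions conceal something real.

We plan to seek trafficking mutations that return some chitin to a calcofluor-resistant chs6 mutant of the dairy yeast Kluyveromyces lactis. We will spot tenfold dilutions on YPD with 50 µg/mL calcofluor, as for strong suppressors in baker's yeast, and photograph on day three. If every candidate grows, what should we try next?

This recipe also comes from easier targets, so modest responses could fall beneath detection. A partial suppressor would be our CORVET, wrongly declared inactive. Yet more reagent is risky: in baker's yeast, YPD with 100 µg/mL can inhibit trafficking mutants without extra chitin.

What works there is synthetic complete medium, possibly because, like those extra gene copies, it increases the target. For Kluyveromyces, that is only a lead. Pilot it with 70 mM potassium phosphate, pH 7.0, to keep the dye dissolved, and doses around 50 µg/mL. Measure chitin in several candidates, resistant ones included, and adopt the plates only if inhibition tracks increased chitin.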